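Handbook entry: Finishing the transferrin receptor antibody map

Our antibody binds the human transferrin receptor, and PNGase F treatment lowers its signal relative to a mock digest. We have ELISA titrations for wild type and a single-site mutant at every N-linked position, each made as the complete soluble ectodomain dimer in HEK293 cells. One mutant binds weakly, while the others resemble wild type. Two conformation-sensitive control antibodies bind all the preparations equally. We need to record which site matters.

Extra domain tests and confirmation are needed when a glycan-reactive antibody is mapped with fragments, because a piece can bind differently from the molecule containing it. This panel was built in the complete ectodomain, so there is no fragment result to confirm. Analyze it as usual.

1. Subtract the blank and calculate the area under each curve over the same concentration range. A shared range makes the areas comparable.

2. Divide each mutant's area by that of wild type on the same plate. This expresses the loss while limiting the effect of plate variation.

3. Record the control antibody ratios alongside these values. Their unchanged binding argues against poor coating or general misfolding as the cause of the loss.

4. Check that the decrease exceeds the scatter between replicates, since pipetting alone produces small differences.

5. Report that the affected glycosylation site contributes to binding of the soluble receptor and that its glycan is a probable contact. Do not order isolated domains, because the dependence has already been measured in the antigen of interest.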